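A hasty reader of a reporter assay in rodent malaria parasites would call a protein domain an activator because its fusion to the DNA-binding protein TetR gives drug-repressible signal. Yet TetR alone can drive the reporter, for unknown reasons, and the drug releases the entire fusion from DNA. Only an excess over TetR alone belongs to the domain.

In general, an on/off comparison measures everything that the switch changes.

**Worked case**

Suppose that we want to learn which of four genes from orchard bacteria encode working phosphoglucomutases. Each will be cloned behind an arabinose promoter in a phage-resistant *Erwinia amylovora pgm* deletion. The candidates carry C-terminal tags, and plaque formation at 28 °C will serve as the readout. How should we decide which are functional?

Here too, switching on the candidate brings in something else that may generate the signal. The candidate matches the domain, arabinose matches TetR, and plaques match the reporter. Scoring each clone against its uninduced self could therefore pass all four, including inactive ones.

Arabinose at 0.2% does restore infection of this mutant by some phages without any added gene. Its route is unknown, and bulk exopolysaccharide shows no recovery, so neither pathway maps nor chemistry can dismiss it. Unlike a modest reporter baseline, full rescue would leave no excess to measure.

First titer each phage on the empty-vector mutant and wild type, with and without arabinose. Choose a phage that the empty-vector mutant still resists on arabinose. Then test the candidates beside that control and a copy of the host's own *pgm*, accepting those that restore plaques. If no available phage qualifies, move the candidates to a non-sugar induction system.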